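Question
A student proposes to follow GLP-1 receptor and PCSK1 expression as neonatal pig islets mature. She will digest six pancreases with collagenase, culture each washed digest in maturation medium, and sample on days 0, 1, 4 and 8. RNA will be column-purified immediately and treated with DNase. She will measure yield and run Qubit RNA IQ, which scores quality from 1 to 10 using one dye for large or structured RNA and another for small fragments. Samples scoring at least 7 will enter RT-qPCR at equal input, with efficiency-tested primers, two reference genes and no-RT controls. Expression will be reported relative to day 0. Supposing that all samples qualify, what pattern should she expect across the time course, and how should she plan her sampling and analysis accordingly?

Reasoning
My first expectation is that both transcripts rise, since maturing beta cells should gain incretin responsiveness and prohormone processing. Reading the curve that way assumes that day 0 is a comparable sample of younger islets. But it is a whole pancreatic digest, and I know these preparations begin mostly exocrine and lose much of their acinar tissue within days. At equal RNA input, an endocrine share climbing from 5 to 25 percent would produce a fivefold rise without any cell changing its expression. Reference genes would not correct that.

Am I even entitled to assume comparable RNA? Acinar cells are loaded with ribonuclease, and they are injured on day 0 and dying on day 1. Immediate extraction cannot reverse damage already done. Every sample passes, but the score reports dye binding, and nicked ribosomal RNA can remain large or folded enough to bind well. Messenger RNA could therefore be substantially broken in early samples that score 7, then look better as the acinar cells disappear. The references would cancel this only if they degraded like the targets.

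I can dismiss genomic DNA and unequal primer efficiency, because she has controlled both. Enrichment seems very likely, while hidden degradation is a real risk of uncertain size. Both make day 0 the worst denominator, and its error would enter every fold change.

So I expect, with fair confidence, low and erratic values on days 0 and 1, possibly with an early dip, followed by an apparent rise at days 4 and 8 that overstates maturation.

She should keep all four days, paired within each pancreas, but fix an aliquot at each harvest to count the endocrine fraction, and judge RNA by an electrophoretic trace before reverse transcription. I would make day 4 versus day 8 her main comparison, interpreted against that fraction, and report the first two days as a description of the digest, with no claim that the rise from them measures maturation.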